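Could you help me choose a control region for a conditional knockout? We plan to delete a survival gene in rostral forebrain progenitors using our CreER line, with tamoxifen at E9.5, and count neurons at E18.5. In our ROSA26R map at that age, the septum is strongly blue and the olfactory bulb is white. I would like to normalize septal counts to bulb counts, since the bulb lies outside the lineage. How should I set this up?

Your denominator could itself lose neurons, because a white bulb may contain descendants. First confirm efficient recombination and compare E8.5 with E9.5 dosing. Given suitable drivers, ROSA26R marks most adult forebrain neurons, including the bulb's.

Next, repeat your planned schedule with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, keeping ROSA26R for the progenitors Tau misses. Qualitative evidence suggests ROSA26R overlooks some Fgf8-CreER and Fgf17-CreER neurons even at E18.5, for unknown reasons. Findings vary between labs, so your line needs its own check. If either reporter labels the bulb under your schedule, compare absolute septal counts with control littermates instead.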